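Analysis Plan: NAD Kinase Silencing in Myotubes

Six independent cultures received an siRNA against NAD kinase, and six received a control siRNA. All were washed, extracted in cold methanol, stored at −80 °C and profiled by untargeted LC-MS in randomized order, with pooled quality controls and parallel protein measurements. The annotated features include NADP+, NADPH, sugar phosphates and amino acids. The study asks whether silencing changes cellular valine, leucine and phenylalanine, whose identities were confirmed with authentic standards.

The existing profiles will be used for the analysis. Fresh cultures and a cofactor-preserving targeted assay would be required for a claim about the NADP pool, because NADP+ and NADPH can degrade and interconvert unevenly between groups, even reversing an apparent change. The three endpoints here are amino acids that remain stable through methanol extraction and frozen storage, so that concern does not apply and no remeasurement is planned.

Peak integration, blanks and pooled quality controls will be reviewed as usual, and any drift over the run will be corrected. Each peak area will be divided by the corresponding protein amount and log2-transformed. Groups will be compared by Welch's t-test, with the culture as the unit of analysis and Holm adjustment across the three endpoints.

For each amino acid, the report will show all replicates and the fold change, calculated as 2 raised to the difference in group means, with its 95% confidence interval. Conclusions will concern the relative abundance of these three compounds.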